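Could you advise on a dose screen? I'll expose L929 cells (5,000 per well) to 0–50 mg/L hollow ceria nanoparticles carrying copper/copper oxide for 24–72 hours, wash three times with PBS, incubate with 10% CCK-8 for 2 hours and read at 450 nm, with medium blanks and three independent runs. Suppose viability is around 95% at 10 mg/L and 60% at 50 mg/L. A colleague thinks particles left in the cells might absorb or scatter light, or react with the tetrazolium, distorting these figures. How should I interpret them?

CCK-8 measures cellular reducing activity. Living cells convert WST-8, through an electron mediator, into a soluble orange formazan that accumulates in the medium. Particles can distort the reading by adding their own absorbance or by altering that chemistry, but both effects depend on how much material is present during the assay, and your three washes remove most of what is not inside or attached to cells.

Assuming 100 μl per well, the top dose supplies only 5 μg of particles. If, as a rough estimate, a tenth remains, that is 0.5 μg. Ceria absorbs mainly in the ultraviolet, and even with copper oxide and scattering, this amount should add about a hundredth of an absorbance unit at 450 nm, perhaps a few hundredths with heavier retention. Against a typical control signal near 1, that is a few percentage points at most. It would also raise apparent viability, as would direct reduction of the tetrazolium, so neither explains a fall to 60%.

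To create that fall artificially, the residue would have to suppress or destroy about 40% of the formazan. Copper can interfere with tetrazolium chemistry, but it makes up only part of an already small residue, much of it enclosed in cells and separated from the dye in the fresh medium. An effect of that size is unlikely.

I would therefore take the figures as a real dose response. At 10 mg/L, 95% indicates little or no toxicity and is probably within ordinary assay variation. At 50 mg/L, viable-cell metabolic signal is down by about 40%, through fewer cells, less activity per cell or both, which is below the usual 70% viability benchmark for cytotoxicity. Report the mean and spread of the three runs at each exposure time, and use 10 mg/L as your tolerated working dose for the durations at which it stays near 95%.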